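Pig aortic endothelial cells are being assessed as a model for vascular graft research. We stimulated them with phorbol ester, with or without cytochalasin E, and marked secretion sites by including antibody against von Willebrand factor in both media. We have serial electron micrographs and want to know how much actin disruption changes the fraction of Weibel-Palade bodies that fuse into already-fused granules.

Write the measured fraction as baseline + drug effect + antibody effect + interaction. Subtracting vehicle leaves drug effect + interaction, and the interaction can dominate. Cytochalasin alone leaves granules open for minutes without increasing granule-to-granule fusion. Adding antibody traps cargo, probably stalling clathrin-mediated retrieval, and such fusion rises severalfold.

Repeat both arms without antibody, immunogold-labelling after fixation without permeabilisation. Score the fraction of fused granules touching another. Treated minus vehicle now gives the drug effect, and subtracting this from your original difference gives the interaction. Evidence comes from one cell type, so run all four arms together in yours.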